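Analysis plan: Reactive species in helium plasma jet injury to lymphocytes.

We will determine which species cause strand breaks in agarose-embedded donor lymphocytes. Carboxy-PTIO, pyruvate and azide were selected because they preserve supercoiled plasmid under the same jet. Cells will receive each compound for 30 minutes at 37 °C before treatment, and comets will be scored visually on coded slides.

The first analysis will concern cells that receive no plasma. Comparing exposed groups alone could mistake reagent injury for failed protection, since carboxy-PTIO can itself yield about 60% damage in lymphocytes, with no further change on exposure. Evidence from other cells and assays is mixed, so our own screen will decide eligibility.

1. Each compound and solvent will undergo the full embedding and incubation, alongside buffer and a positive control.
2. Any compound exceeding buffer beyond replicate variation will be diluted or applied more briefly, then retested on cells and plasmid. If no harmless, effective condition exists, it will be replaced.
3. Eligible compounds and vehicles will be run at zero and three subsaturating exposures in three independent experiments, with raw scores plotted first.
4. Where baselines are low and similar, protection will equal 1 − (rise above baseline with scavenger)/(rise above baseline with vehicle). High, flat curves will be excluded from this calculation because they would register as complete protection.
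5. Attributions will require an unrelated scavenger or direct measurement. Species without a clean scavenger baseline will be reported as undetermined.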